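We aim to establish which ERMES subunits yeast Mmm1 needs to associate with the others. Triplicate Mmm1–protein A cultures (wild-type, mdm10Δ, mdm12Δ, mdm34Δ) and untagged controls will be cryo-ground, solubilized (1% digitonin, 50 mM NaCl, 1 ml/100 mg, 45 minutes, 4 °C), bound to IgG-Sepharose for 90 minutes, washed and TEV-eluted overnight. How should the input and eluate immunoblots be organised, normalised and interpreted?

Each replicate will be blotted with all strains side by side, loading fixed, recorded fractions of input and eluate. We will probe for Mmm1, Mdm10, Mdm12 and Mdm34, with porin as an input loading and eluate specificity control. Because TEV leaves protein A on the beads, eluted Mmm1 will run smaller and must be detected with an anti-Mmm1 antibody. Within the linear range, we will subtract untagged background, divide each partner's signal by recovered Mmm1, and express that ratio relative to wild type. Inputs will show whether a missing partner was depleted or poorly solubilized.

Mdm10 or Mdm34 could in principle bind Mmm1 after lysis. However, extraction dilutes these scarce proteins roughly tenfold and disperses them from their contact sites, favouring dissociation over new assembly. All strains share that treatment, and binding in the extract would not explain why an available partner fails to co-purify when one particular subunit is absent. It therefore does not undermine the comparison.

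A subunit will be scored as required when its deletion reproducibly lowers another partner's normalised recovery towards background while that partner remains in the input. Given the order Mmm1–Mdm12–Mdm34–Mdm10, we expect mdm12Δ to lose both Mdm34 and Mdm10, mdm34Δ to lose Mdm10 but retain Mdm12, and mdm10Δ to retain Mdm12 and at least some Mdm34. That pattern would mean Mmm1 needs Mdm12 to associate with Mdm34, and both to associate with Mdm10.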